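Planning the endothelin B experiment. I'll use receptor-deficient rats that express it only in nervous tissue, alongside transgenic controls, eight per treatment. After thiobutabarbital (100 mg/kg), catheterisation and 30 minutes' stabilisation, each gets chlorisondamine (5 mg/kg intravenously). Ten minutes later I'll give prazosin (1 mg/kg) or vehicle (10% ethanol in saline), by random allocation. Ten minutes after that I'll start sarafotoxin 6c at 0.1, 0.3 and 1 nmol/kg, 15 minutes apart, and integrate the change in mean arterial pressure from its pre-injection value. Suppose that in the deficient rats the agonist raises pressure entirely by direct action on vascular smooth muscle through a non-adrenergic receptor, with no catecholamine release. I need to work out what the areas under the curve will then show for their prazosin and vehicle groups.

We need to ask what separates these two groups, apart from their ability to respond to released catecholamines.

The main candidate is starting pressure. In an intact anaesthetised rat, prazosin would lower pressure substantially, and a direct constrictor could then produce a different rise simply because the vessels began more relaxed. Subtracting the baseline would not cancel that. Here, though, both groups have already received chlorisondamine, which removes nearly all sympathetic drive. Prazosin has little remaining alpha-1 tone to block, so we would expect a further fall of roughly a few mmHg at most. Reflex buffering is also disabled in both groups. Distorting the areas appreciably would take substantial residual tone, which is unlikely at this dose and would show in the pre-injection pressures.

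The ethanol could have a small, brief effect, but it has ten minutes to settle and is shared if we dissolve prazosin in the same vehicle and volume.

We might also worry about carryover, since sarafotoxin responses can outlast 15 minutes. Later areas may then reflect cumulative dosing from a raised baseline. Under our assumed mechanism, however, the carryover is the same in both groups, so it creates no treatment difference.

We should therefore see positive pressor areas, generally growing with dose, that are about the same in the prazosin and vehicle groups of deficient rats. Prazosin does not block the receptor producing the rise, and there is no catecholamine component for it to remove, so the expected ratio of areas is close to one.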